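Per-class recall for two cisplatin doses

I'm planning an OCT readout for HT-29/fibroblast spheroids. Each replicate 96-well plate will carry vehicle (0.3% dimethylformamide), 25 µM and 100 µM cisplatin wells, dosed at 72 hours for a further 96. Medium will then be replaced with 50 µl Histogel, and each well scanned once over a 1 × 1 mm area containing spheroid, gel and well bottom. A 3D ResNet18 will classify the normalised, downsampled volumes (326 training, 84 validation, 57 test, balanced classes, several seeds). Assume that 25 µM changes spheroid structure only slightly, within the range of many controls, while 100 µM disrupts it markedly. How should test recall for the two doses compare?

Let's put the sizes on the board. With 57 balanced test volumes, we have 19 per class, so each error costs about five points of recall. A marked disruption should change outline and internal scattering over tens to hundreds of micrometres, which survives downsampling. Slight changes within the control range give the network much less to work with.

Now, a spheroid roughly 400 µm across occupies only about 3% of a cubic millimetre, so most voxels are background. Could the network classify gel texture or acquisition noise instead? To erase the gap between doses, that background would have to distinguish 25 µM from vehicle almost perfectly. Every plate carries all three groups, so plate and gel batch do not track the label. The drug itself is only about 30 µg/ml at the top dose, and is mostly removed with the medium, against roughly tens of milligrams per millilitre of gel solids. It should give no meaningful optical contrast. Embedding or scanning in treatment order could leave a trace, but nothing here suggests one that strong. Shed debris would mostly help identify 100 µM.

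Does anything saturate and make the doses look alike? Cisplatin reacts with medium components over hours to days, so exposure declines during the 96 hours, but roughly in proportion at both doses. We are also assuming clearly different structural outcomes, so the response has not plateaued by 25 µM.

We should therefore expect higher recall for 100 µM, plausibly 17 to 19 correct out of 19 as a rough estimate. Recall for 25 µM should be lower and more variable between seeds, perhaps half to three quarters, with most errors going to vehicle and some vehicle wells called 25 µM in return. If the low dose unexpectedly scored near perfectly, we would then mask the spheroids and test whether background alone predicts treatment.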